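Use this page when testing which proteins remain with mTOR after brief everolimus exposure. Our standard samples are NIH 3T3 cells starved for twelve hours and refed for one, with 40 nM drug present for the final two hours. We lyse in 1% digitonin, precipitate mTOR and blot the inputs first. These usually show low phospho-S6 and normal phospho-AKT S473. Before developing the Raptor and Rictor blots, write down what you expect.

Everolimus recruits FKBP12, and that binding mechanism appears to predict complex recovery better than phospho-AKT does. Expect both Raptor and Rictor below vehicle, even though signaling looks selective for mTORC1.

1. Quantify both partners against precipitated mTOR, then divide each drug ratio by its vehicle ratio. Rictor can fall, so using it as a reference would hide Raptor loss.
2. Run a starved sample. Refeeding raises Rictor recovery by roughly a third, and the drug might merely block that rise.
3. Collect at least four matched biological replicates, because one blot can miss a modest drop.
4. Confirm by precipitating Rictor and blotting for mTOR, which checks for dependence on the capture antibody.
5. Include sapanisertib at the lowest dose that suppresses substrate phosphorylation. It can lower phospho-AKT without lowering recovery, and tests whether kinase inhibition explains the loss.
6. Record a drop as reduced recoverable association, since weakened complexes may separate during lysis.

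These expectations rest on narrow evidence. Recheck them whenever you change cells, detergent or feeding schedule.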